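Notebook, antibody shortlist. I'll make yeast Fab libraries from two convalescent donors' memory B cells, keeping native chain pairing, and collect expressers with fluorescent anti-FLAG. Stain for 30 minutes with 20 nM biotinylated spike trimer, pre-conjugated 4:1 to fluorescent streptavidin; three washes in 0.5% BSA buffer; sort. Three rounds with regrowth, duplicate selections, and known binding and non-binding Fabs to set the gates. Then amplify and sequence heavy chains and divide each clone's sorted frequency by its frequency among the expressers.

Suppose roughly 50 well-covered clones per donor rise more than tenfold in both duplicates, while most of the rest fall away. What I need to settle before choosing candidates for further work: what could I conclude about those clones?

I could conclude that these roughly 50 clones per donor are very likely spike binders, and that most should still bind as soluble antibodies with their native light chains. They make a sound shortlist.

Could they have risen by sticking to the streptavidin reagent, or by growing or amplifying better? Reagent binders would reproduce across duplicates, so an odd one may be present. To dominate, though, they would have to rival spike-specific cells in memory repertoires recently expanded by infection, which is unlikely. Native pairing avoids creating new sticky combinations, and BSA washes reduce weak adhesion. A growth advantage does little for a non-binder that must pass a control-set binding gate three times. Each clone's amplification bias is largely shared by the sorted and expresser samples, so it mostly cancels in the ratio. Good coverage and agreement between duplicates exclude sampling luck.

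The probe is multivalent, so fold enrichment won't rank affinity, and binding doesn't establish neutralisation. Next, I'll recover the paired light chains and express candidates from distinct lineages to measure both.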